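Dear student,

A hasty reader of a next-day MRI scan might decide that manganese injected into mouse cortex barely reaches the brainstem. Yet targets there can brighten within hours and then dim, probably because removal overtakes supply as the injection site empties.

Likewise, genes that strongly drive stem cells to differentiate can look unimpressive in a pooled screen harvested after several days. They act within a day, but their cells are then outgrown. In both cases, evidence dwindles during the wait.

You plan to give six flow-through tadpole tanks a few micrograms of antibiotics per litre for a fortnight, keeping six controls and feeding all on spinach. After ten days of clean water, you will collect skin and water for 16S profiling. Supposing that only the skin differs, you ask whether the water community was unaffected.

Your measurement also comes after the stimulus ends, and turnover can erase a response meanwhile. The dosing is your emptying injection site, and incoming bacteria are your replacement cells. You could mistake a faded effect for none.

In carp tanks, water can resemble controls within a week of washout while skin stays altered, probably through water exchange. I suspect the same for tadpoles, so filter water on day 14 too. Don't go much earlier, since low doses can need two weeks to show. Compare each date with its own controls, and label water disturbed only where it diverges, whatever the skin shows.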